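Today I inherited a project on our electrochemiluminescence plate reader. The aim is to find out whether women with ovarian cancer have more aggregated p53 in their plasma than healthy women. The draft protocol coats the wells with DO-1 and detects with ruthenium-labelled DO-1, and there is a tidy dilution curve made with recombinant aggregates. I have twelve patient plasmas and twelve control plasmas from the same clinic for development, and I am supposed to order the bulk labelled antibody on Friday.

That order should wait. Whether I read light from an electrode or count beads, DO-1 on both sides reports anything bearing two accessible copies of its epitope. Normal p53 forms dimers and tetramers, and I cannot assume they fall apart in plasma. They would probably lift the controls towards the patients.

I will keep the DO-1 coating, which captures p53 regardless of folding, and label a little PAb240, whose epitope stays buried until p53 unfolds. Each of the twenty-four plasmas will go into duplicate wells with each detector, alongside blanks. For both pairs I will calculate the area under the ROC curve and the ratio of the control median to the blank.

The order goes to the detector that separates the groups with controls close to blank. I expect that to be PAb240, though this reader and this cancer need their own check. DO-1 may well be brighter on recombinant aggregates, but that curve never tests rejection of native p53.

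Unfolded monomers can bind PAb240 too, so I will report unfolded p53 until imaging confirms aggregates.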